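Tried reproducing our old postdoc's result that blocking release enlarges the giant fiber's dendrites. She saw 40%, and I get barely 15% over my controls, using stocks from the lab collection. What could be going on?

My first suspect is a difference in stocks or conditions. Collection copies may not be the lines she used, and different controls or cooler rearing, which weakens GAL4, could shrink the gap. If you use inactive tetanus toxin (IMPTNT) and she used reporter-only flies, that might explain part of it, since IMPTNT may slightly mimic the active toxin. Her 40% may also be an overestimate if her sample was small.

Start by measuring her original images and yours blind, using one method. If the discrepancy disappears, it was the analysis. Otherwise, compare absolute sizes. Larger controls in your hands suggest background, age or the control construct, while smaller blocked dendrites suggest weaker expression, so stain for the effector and replace doubtful stocks.

Then repeat with her exact lines, temperature, age and sex, using about 15 flies per group and both reporter-only and inactive effector controls. If you still get 15% against her type of control, trust it, and check whether her confidence interval actually excludes it.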